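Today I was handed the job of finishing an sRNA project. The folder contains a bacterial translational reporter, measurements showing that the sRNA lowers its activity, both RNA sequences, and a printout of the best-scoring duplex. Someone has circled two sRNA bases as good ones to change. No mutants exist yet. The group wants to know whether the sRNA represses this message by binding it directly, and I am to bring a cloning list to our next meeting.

My first instinct is to change the circled bases, change their partners on the printout, and look for rescue. But the printout shows only the winner. If that stretch of sRNA also pairs elsewhere on the message, I would break two contacts and mend one. Should repression need both, I would wrongly dismiss a direct target.

So the search comes before the list. I will compare the 10–15 nucleotides around the circled bases with the complete leader and early coding region, counting wobble pairs. Then I will hide the winning site, predict again, and read through the sequence myself. Short or weak matches stay in, including any far from where the ribosome binds.

Each candidate gets its own drawing, so I can see which bases face the circled pair. My replacements must restore pairing without disturbing the Shine-Dalgarno core, the start codon or the local fold.

Suppose I find two sites. I then need four reporters: unchanged, first site, second site, and both, the last carrying four substitutions. Each gets empty vector, original sRNA and mutant sRNA, making twelve combinations. Because editing a leader can change its baseline, I will compute repression within each reporter, as vector activity over sRNA activity.

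What would convince me? If only the doubly repaired reporter is well repressed by the mutant and escapes the original, both sites matter. If both singly repaired reporters answer to either sRNA, the sites probably substitute for one another. I must not discard a site just because the original sRNA still works after I alter it. A clean switch at one site would establish pairing by itself.

I will follow with gel shifts of both sRNAs against the doubly repaired RNA. Claiming simultaneous binding would take a stoichiometry measurement too.

There is little evidence on how common this complication is. Still, only if rescue fails with every plausible site repaired will I turn to misfolding, a bad prediction or indirect control.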